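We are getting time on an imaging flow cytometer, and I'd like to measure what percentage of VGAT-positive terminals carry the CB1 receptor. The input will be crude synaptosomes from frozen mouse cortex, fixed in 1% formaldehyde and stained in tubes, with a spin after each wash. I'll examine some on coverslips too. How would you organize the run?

Build it around a mixing control, since two joined terminals can register as one event with both markers. Label two aliquots with different dyes, combine them before processing, and count dual-color events at the end. Even unfixed, expect roughly a tenth of events to show both colors after pelleting together in PBS, with same-color aggregates going uncounted. These survive dilution, so running a thinner sample won't exclude them, and neither will matching an unfixed tube. Remove every spin and pause you can.

Change the fixative as well. Formaldehyde clumps suspended synaptosomes even with a short, cold exposure and a quench. Ethylene glycol bis(succinimidyl succinate), or EGS, adds no evident clumps, though this is judged on appearance alone. Pass the sample in ice-cold PBS once through a 27-gauge needle, give it 10 minutes in 2–2.5 mM EGS without Tris, then 30 minutes in 50 mM glycine, pH 7.0, at 4°C. Use positively charged glass for the coverslip portion.

If dual-color events appear, pare down the handling and rerun the control before reporting a CB1 percentage.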